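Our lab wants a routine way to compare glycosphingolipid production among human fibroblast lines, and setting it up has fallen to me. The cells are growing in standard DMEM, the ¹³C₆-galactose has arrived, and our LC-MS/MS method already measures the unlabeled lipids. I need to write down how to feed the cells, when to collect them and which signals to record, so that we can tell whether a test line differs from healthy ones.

The medium is my biggest decision. My instinct is to remove glucose so the tracer has less competition, but labeling is reportedly much worse that way. Low-glucose DMEM has the same problem, so meeting halfway won't protect me. The likely reason, still untested, is that galactose is poor fuel for fibroblasts, and they lose more synthesis than they gain enrichment. I'm staying at 25 mM.

I also can't assume one label per molecule. UDP-galactose epimerizes to UDP-glucose, so both hexoses in lactosylceramide (LacCer) and GM3 can be heavy. Despite all that glucose, I should expect more than seven in ten labeled molecules at M+12. Reading M+6 alone would leave me over threefold short.

1. I'll plate roughly 100,000 cells per well in 12-well plates, including several healthy lines because their rates differ.
2. A day later, with no starvation, I'll give them fresh regular medium containing 25 mM glucose and 2.5 mM ¹³C₆-galactose.
3. I'll collect every line at 7, 16, 24 and 38 hours and extract the equivalent of 30–50 µg of protein with internal standards.
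4. I'll add 6.02 per labeled hexose to each singly charged precursor. That means M+6 for hexosylceramide, M+6 and M+12 for LacCer and GM3, and those two plus M+18 for Gb3. Amino sugars pick up little label, so they can wait.
5. To assess flow through LacCer synthase, I'll total labeled LacCer, GM3 and Gb3, since the first is consumed to make the others.
6. Before comparing lines, I'll check that label builds over time and that M+12 leads in labeled LacCer and GM3.

The glucose advice rests on slim, qualitative evidence, and this recipe may not be optimal. If we ever need physiological glucose, I'll first try 0, 5 and 25 mM for 24 hours with identical tracer. I'll leave the restricted samples undiluted and examine both labeled fraction and labeled amount per milligram of protein. Unless I measure precursor enrichment, I won't call any result absolute flux.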